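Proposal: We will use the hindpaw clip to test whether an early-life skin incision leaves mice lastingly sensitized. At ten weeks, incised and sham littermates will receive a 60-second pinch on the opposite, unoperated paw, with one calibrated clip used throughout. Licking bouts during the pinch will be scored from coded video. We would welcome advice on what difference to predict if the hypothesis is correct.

Review: One might worry that scar tissue would alter the clip's grip, but you are testing the unoperated paw.

The prediction is harder to make because it rests on how often one behavior occurs within a capped interval. Such a frequency follows intensity only so long as nothing else claims the time. Once a more forceful behavior starts to dominate, further intensity can flatten the count or turn it downward.

With the clip, that forceful behavior is shaking of the paw, which probably crowds out licking. Modest sensitization might thus give you more bouts, and marked sensitization the same number or fewer. Evidence for this reversal is slight and comes from brainstem manipulation, so treat it as a possibility to check in your model. As written, though, a correct hypothesis could be rejected, or early injury could even be described as protective.

I suggest leaving the direction of licking during the pinch open, and predicting instead that incised mice will shake for longer with the clip on and lick for longer once it is off. List all three as main outcomes. Record an unstimulated baseline and a fixed recovery period, starting with five minutes and confirming in pilot shams that they settle well within it. Score the onset and end of every episode, report seconds as well as bouts, and plot each animal's shaking against its licking to see whether the heaviest shakers lick least.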